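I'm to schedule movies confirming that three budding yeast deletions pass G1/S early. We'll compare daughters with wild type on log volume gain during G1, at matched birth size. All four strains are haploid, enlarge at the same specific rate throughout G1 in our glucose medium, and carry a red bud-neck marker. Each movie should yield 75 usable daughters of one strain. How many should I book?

Before counting, I notice that we're inferring a wait from an amount accumulated. Such a score also responds to speed, so groups can separate for an incidental reason. Wheat leaves can likewise read wetter from underneath, probably because structure affects the infrared index too.

In yeast, daughters born equally large spend about equally long in G1 across doubling times of 86–124 minutes. A slow mutant therefore gains less and seems to lack an inhibitor, which more movies wouldn't fix. But that needs unequal growth rates, and ours match. Log gain is rate multiplied by time, so here less gain means fewer minutes.

I'll keep the score. For 300 daughters per strain, I'll book four movies each, sixteen altogether, plus four for the usual independent wild-type replicate.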